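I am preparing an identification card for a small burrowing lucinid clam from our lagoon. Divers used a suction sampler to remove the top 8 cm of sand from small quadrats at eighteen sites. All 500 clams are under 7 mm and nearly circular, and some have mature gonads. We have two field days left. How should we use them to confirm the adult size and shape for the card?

Most people would add more suction sites, but those would repeat the same shallow sampling. Mature clams can keep growing and changing shape, and bigger ones might be deeper, scarce or clumped. Spend both days digging wide pits well below 8 cm, sieving deeper layers separately. Match any large shells to yours by larval shell or DNA, even if they look different. Larger adults are only a possibility, and finding the same limit would support small size. If you cannot dig, print "to 7 mm in shallow samples; full-grown size and shape unconfirmed".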